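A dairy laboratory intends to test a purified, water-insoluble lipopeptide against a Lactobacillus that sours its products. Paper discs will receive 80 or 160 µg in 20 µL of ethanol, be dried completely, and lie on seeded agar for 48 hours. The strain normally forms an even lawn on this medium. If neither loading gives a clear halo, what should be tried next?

Residual ethanol need not concern us, because the discs are dried. The weakness is that both doses are large and close together, for a material that disperses poorly. Such materials can lose effect as their amount increases. Some plant extracts, for instance, damage cultured gut cells at low doses but appear harmless at high ones, possibly because the harmful components come out of solution.

These discs could be the equivalent of the apparently harmless doses, and a useful preservative might be rejected. For discs and this organism, that remains a suspicion.

It is worth testing because, in agar wells, a hydrophobic peptide's halo can be largest at a low dose and disappear with ten times as much. The reason is unknown. Prepare discs carrying 0.016, 0.16, 1.6, 16 and 160 µg from one stock, each in 20 µL. Halos on the lighter discs alone would show that the original loadings concealed activity. Follow any hit with twofold steps upward and downward to find both boundaries.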